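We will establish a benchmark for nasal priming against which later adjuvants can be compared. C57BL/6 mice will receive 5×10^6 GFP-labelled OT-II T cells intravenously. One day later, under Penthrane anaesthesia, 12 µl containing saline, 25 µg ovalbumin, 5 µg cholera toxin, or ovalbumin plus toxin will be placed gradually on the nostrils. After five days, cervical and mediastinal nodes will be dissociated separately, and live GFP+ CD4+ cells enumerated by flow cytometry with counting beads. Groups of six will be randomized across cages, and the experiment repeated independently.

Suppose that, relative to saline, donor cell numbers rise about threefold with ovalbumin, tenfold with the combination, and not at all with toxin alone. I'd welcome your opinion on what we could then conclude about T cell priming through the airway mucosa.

Your final number depends on where both the antigen and the cells go. A gradual 12 µl dose should stay mostly in the nose and drain to the cervical nodes, with some swallowed and a variable fraction inhaled under anaesthesia. Counting mediastinal nodes separately helps reveal that spillover, although they can also receive cells primed elsewhere.

Donor cells might accumulate simply because inflamed nodes recruit and retain more lymphocytes. To explain your result, that effect would need to be about threefold, yet toxin alone does nothing. Antigen-specific retention may contribute, but over five days proliferation is much the likeliest main source, and division does not dilute continuously expressed GFP.

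Some progeny will also die, leave for blood and airway tissue, or remain in debris during dissociation, and beads cannot correct for those losses. To create a false adjuvant effect, the losses would have to leave roughly threefold fewer cells with ovalbumin alone. Extraction is unlikely to differ that much, and greater emigration after stronger priming would make you underestimate the effect. Better survival would be part of the adjuvant's action.

You could conclude that nasal ovalbumin primes specific CD4 cells, and that cholera toxin increases their antigen-dependent accumulation in the responding nodes about 3.3-fold over ovalbumin alone. That is a sound benchmark for adjuvants tested with the same cell dose, ovalbumin lot and timing. Report it for each node group as day-five accumulation, since it does not measure whole-animal output, effector function or memory.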